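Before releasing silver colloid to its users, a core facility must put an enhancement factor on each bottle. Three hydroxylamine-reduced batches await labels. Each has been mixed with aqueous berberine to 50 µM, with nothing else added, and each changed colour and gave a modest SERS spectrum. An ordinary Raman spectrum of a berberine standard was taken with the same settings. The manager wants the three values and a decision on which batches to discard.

The usual approach inserts these intensities into AEF = (I_SERS/c_SERS)/(I_Raman/c_Raman), but this can condemn good colloid twice over. The denominator c_SERS counts unadsorbed molecules, and the excess also lowers I_SERS itself. When berberine alone drives aggregation, intensity is greatest near 1 µM, severalfold lower across 10-100 µM and undetectable at 0.1 µM. Working at 50 µM can therefore depress the factor a hundredfold or more.

Repeat the measurements before discarding anything. Combine one volume of 20 µM berberine with nineteen volumes of each batch, record immediately and integrate 1242-1308 cm⁻¹. Calculate every factor with c_SERS = 1 µM and print that concentration on the label. Differences of 5-10% are within ordinary repeat scatter.

The best dose is established only roughly, for one recipe in water. For any poor batch, scan 0.1-100 µM in decades and refine around the highest signal. Use the strength of the extinction band near 700 nm as a guide. Visible aggregation also occurs with an overdose, and monolayer estimates are too uncertain to locate the maximum.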